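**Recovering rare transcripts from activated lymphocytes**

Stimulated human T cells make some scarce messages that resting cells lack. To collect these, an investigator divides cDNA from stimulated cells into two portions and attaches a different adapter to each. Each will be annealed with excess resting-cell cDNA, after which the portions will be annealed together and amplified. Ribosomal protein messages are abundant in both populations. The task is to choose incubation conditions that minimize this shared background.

The two incubations of suppression subtractive hybridization must be designed together. During the first, an abundant fragment's single-stranded concentration falls to about 1/(kt), where k is the reassociation rate constant and t is time. Waiting longer thus reduces background, but also brings annealing almost to a halt. Yet the amplifiable molecules, which bear both adapters, can form only after pooling. In unchanged buffer, a first step longer than about 18 hours may cost the entire library.

Pair a long first step with stronger crowding in the second. Denature 10 ng of each tester with 600 ng of driver in 5 µl of buffer containing 5% polyethylene glycol (PEG), and hold under oil at 68 °C for about 45 hours. Pool without further denaturation and add 2.5 µl of 55% PEG, giving 15%. Allow 24 hours, then dilute, fill in and amplify by nested PCR.

These timings rest on limited evidence. For unfamiliar material, try several durations with and without the addition, and adopt the one that best enriches a known induced transcript while amplifying consistently.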